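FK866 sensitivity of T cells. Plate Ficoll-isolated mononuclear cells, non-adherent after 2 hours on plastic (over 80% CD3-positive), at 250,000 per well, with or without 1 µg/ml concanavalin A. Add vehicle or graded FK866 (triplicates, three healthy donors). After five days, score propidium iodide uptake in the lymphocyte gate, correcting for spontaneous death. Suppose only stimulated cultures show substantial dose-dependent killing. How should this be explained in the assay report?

Let's follow the cells from the tube to the death score. Adherence removes many monocytes, leaving mostly T cells with some B cells, NK cells and residual monocytes, which help concanavalin A activate them. The activated cells grow, divide and consume more NAD+. FK866 blocks NAMPT, the enzyme that recycles nicotinamide towards NAD+, so these cells run short of NAD+ and then ATP, while resting cells can get by with slower turnover.

Could the non-T fraction explain the deaths? At under a fifth of the starting cells, its own death could hardly account for substantial killing in cultures where T cells are expanding. It would instead have to kill T cells more effectively as FK866 rises, since any lectin-driven killing also occurs in stimulated vehicle wells. We have little reason to expect an NAD+-depleting drug to do that, and a direct metabolic effect explains the pattern readily.

Next we harvest and gate. Clumped cells can be left behind, blasts can move above a tight lymphocyte gate, and dead cells shrink or become debris. These losses affect the percentage, mainly by hiding deaths, so our gate should include blasts and shrunken cells. To create the selectivity, they would have to hide nearly all drug-induced deaths in resting cultures alone, which is unlikely. Finally, we correct each condition against its own vehicle, removing the baseline death caused by activation itself.

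We should report that FK866 kills mitogen-activated T cells in a dose-dependent manner while largely sparing resting cells over five days, consistent with activation increasing their dependence on NAMPT-mediated NAD+ salvage. We should describe the cultures as T-cell-enriched and present NAD+ depletion as the expected mechanism, since this assay measures loss of membrane integrity.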